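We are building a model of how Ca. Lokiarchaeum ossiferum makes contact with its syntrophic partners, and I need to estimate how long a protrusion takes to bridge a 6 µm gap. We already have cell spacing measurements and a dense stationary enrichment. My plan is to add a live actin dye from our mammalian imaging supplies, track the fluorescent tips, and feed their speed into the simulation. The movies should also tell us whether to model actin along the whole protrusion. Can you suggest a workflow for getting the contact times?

Base the contact times on unstained cells. The dye that works in this species, original SPY650-FastAct, slows protrusion growth to around half, so fluorescent tracking could double your predicted times. Check your supplies too, because SiR-actin and FastAct_X scarcely label these archaea despite their merits in mammalian cells.

Divide one culture between two uncoated glass chambers, adding original FastAct at 1:1,000 to one portion. Seal both anaerobically, wait at least three hours, and record every 10–30 seconds near 22 °C under anoxic gas.

Excite the stained sample at 640 nm to decide where your model should place actin. Verify that partner bacteria and undyed cells stay dark, and that 100–250 ng/ml swinholide A lowers the signal in a spare aliquot.

Follow the unstained sample by phase contrast. From kymographs aligned on the cell body, calculate v as length gained divided by time. The bridging time is then 6 µm divided by v, assuming straight, uninterrupted growth. Do not simply double the stained speeds, since the slowdown is only loosely established. Measure that ratio yourself and report it separately.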